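A small head, enlarged to fit a brain-scan template, ends up with an oversized striatum. Averaging a fixed number of that structure's brightest voxels then samples only its core, and dopamine transporter binding reads high.

In mouse eyeblink training, a lenient detector counts random twitches as learned blinks. Poor learners have proportionally more of these, so their timing looks scattered. Both scores respond to a trait that nobody meant to measure.

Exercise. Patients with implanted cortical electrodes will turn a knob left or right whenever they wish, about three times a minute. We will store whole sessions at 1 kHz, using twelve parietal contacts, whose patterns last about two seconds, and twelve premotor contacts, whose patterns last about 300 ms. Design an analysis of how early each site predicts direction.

Solution. The sites differ in a background trait, and whichever has more of it may win regardless of merit. Like head size or twitch share, pattern lifetime enters the obvious score, the onset of turn-aligned decoding. Parietal cortex could therefore falsely appear to choose first.

Simulations show that looking backward from self-timed actions can produce steadily rising accuracy from a signal with no predictive value. The lead then measures its relaxation time. Rescaling the onset, as one might correct for head size, would still not demonstrate prediction.

Instead, place past-only windows at fixed intervals, ignoring when turns occur, and ask whether they improve held-out prediction of the next direction. For any aligned plot, simulate each site's fitted state transitions, triggering turns from direction-linked states through a random gate at the observed rate. Use that ramp as the null, because permuted labels lack it.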